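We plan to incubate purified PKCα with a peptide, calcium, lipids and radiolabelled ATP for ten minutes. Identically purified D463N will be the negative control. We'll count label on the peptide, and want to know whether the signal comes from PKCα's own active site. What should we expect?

A control mutant can change in unintended ways, because one part may serve several functions. In leaves, mutations meant to deafen the enzyme ThsA to its signal can activate it, possibly by releasing a brake. D463N has its own extra defect, binding ATP over 1,000-fold more weakly than wild type, and can lack cellular effects that inactive D463H keeps. Reports conflict, so anyone interpreting a failed rescue should check both alleles.

That mistake needs a readout that something besides catalysis could produce. Yours is phosphate transfer itself, and poorer ATP binding leaves an inactive enzyme inactive. Go ahead with D463N, and expect strong labelling with wild type and roughly background with the mutant if the activity is PKCα's.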